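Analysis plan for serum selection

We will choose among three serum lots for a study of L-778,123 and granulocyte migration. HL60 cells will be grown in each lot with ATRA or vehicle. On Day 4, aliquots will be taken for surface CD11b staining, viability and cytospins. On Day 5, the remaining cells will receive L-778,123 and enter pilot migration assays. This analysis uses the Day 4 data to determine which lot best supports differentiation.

The aliquots are collected a day before the inhibitor is added, and that timing determines which endpoints can be trusted. When L-778,123 is present throughout ATRA induction, low surface CD11b and unlobulated nuclei can suggest a block although the granulocytic program is active. Such designs need an mRNA endpoint, supported by marker and burst measurements after a 24-hour treatment and washout. Our sampled cells will never have encountered the compound, so conventional scoring applies.

The primary endpoint will be the percentage of live single cells that are CD11b-positive, using the same gating rules for every lot. Within each independent experiment, we will subtract the matching vehicle percentage from the ATRA percentage. We will report the mean difference and its spread for each lot.

Nuclear maturation, scored on coded slides, will be the supporting endpoint. Weak staining together with immature nuclei will be interpreted as poor differentiation. We will select the lot with the greatest consistent induction and acceptable viability. If differences fall within variation between experiments, availability will decide.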